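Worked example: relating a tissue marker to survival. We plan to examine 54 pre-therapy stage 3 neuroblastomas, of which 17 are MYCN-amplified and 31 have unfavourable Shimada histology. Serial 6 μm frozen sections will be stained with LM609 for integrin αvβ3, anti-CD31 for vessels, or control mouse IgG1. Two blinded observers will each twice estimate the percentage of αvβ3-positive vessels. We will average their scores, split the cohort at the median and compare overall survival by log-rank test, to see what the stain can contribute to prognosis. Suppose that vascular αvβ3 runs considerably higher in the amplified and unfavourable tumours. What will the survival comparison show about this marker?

I'll follow the signal from the tumour onwards. The integrin sits on angiogenic endothelium, sampled before therapy could alter it. Freezing preserves the LM609 epitope, though a section leaves most of the tumour behind. The antibody can also bind αvβ3 on nonvascular cells, which the IgG1 control won't reveal, and small vessels can disappear between serial sections. These errors would need to be large and systematic to create a survival difference. With CD31 locating the vessels, I expect mostly some blurring.

Next, the staining becomes a percentage, which drops vessel density and intensity, and then a median split, which leaves two groups of about 27. Here I have to ask what travels with the score. Since αvβ3 runs considerably higher in amplified and unfavourable tumours, the high group will collect most of the 17 amplified cases and a disproportionate share of the 31 unfavourable ones. Both features strongly predict death in stage 3 disease.

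Finally, the log-rank test receives only group labels and survival data, so MYCN and histology are left behind while their effects remain. Could that imbalance be enough? If, for illustration, 14 amplified tumours fell above the median and three below, I'd be comparing a group that is 52% amplified with one that is 11% amplified. That could separate the curves even if the stain added nothing.

I therefore expect worse survival in the high-αvβ3 group, quite possibly significantly worse, but largely because the stain marks tumours already known to be dangerous. This comparison cannot show that it contributes anything further to prognosis. I'd stratify by MYCN and histology, or test whether adding the continuous score improves a Cox model containing both. The association will probably shrink and may vanish, although with so few deaths a modest independent effect would need a larger cohort to establish or exclude.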